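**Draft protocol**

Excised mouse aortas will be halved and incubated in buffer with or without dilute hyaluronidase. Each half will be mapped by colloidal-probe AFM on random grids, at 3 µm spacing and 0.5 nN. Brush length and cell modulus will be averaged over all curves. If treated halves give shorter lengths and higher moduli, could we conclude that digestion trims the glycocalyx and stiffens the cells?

**Comments**

The analysis stipulates a layer at every position. A model given a component that isn't there will often put it to use, and return convincing numbers. In the forensic program MaSTR, assuming one DNA donor too many can make the Simple likelihood ratio support a non-contributor, probably because the extra donor adds ways to match.

Here the needless component is the brush fitted over the bare patches of an excised vessel. Such sites yield a spurious short length and a deep modulus several times that of covered ones. Merely exposing more of them would produce both proposed findings. Curves must therefore be classified before either is interpreted:

1. Collect hundreds, retaining those without a modulus plateau.
2. Fit a two-component Gaussian mixture to log deep modulus and log provisional length. Verify that two clusters exist and map as patches.
3. For long, soft, covered sites, keep the length and deep modulus. For short, stiff, bare sites, discard the length and use the near-contact modulus.
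4. Report covered fraction, covered-site length and each class's modulus separately. Claim trimming only if covered-site length falls.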